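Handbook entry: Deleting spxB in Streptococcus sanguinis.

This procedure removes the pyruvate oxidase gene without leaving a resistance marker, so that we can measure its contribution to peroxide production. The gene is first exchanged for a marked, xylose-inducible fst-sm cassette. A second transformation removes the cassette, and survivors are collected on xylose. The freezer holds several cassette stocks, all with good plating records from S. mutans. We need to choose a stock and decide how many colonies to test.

1. Sequence each stock's repressor, promoter, ribosome binding site, and fst-sm gene. Cassettes can acquire compensatory mutations during construction, and performance figures apply only to the matching allele and host.

2. Make XylR(A7T) the first choice, and carry another variant alongside it. The S. mutans records cannot rank them, because A7S and A7T both work well there. Expect A7S to be roughly twentyfold weaker than A7T in S. sanguinis. In S. gordonii, that one residue separates thousandfold selection from virtually none. These estimates come from one strain of each relative, and the cause is unknown.

3. Check the recipient's chromosome and plasmids for the matching antitoxin, which could neutralize the cassette.

4. Insert each variant at spxB. Before attempting removal, plate dilutions of several clones with and without 1% xylose. Calculate R = (CFU/mL without xylose)/(CFU/mL with xylose). This measurement decides whether the second transformation is worth doing.

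5. Keep clones that reach R of at least 1,000 and grow normally without inducer. Leaky expression favors suppressor mutations.

6. If R is near one, switch variants, because picking extra colonies is impractical. Test a second locus too. Good selection there points to a site effect, whereas failure at both suggests a host effect.

7. Estimate the correct fraction as p = f/(f + 1/R), where f is the replacement frequency. Pick ln(0.05)/ln(1 − p) colonies, rounding up, for a 95% chance of a deletion. With f = 0.001, this is five at R = 1,000 and about sixty at R = 50.

8. Run the replacement beside a no-DNA control to reveal background survival. Confirm marker loss and sequence the deletion, since growth on xylose does not prove editing.

9. Restore spxB by complementation to check that any change in peroxide production is not due to a secondary mutation.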